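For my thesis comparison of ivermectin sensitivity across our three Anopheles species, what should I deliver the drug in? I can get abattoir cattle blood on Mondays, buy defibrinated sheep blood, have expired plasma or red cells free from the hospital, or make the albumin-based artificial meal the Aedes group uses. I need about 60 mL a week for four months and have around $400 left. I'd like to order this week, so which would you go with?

I'd order defibrinated sheep blood. Anopheles generally take it well, it is consistent, and whole blood makes your results easier to compare with published work.

1. Ask the supplier to confirm that the donors have had no ivermectin, related wormers or insecticides in recent months.
2. You need about a litre, so arrange roughly 200 mL every three weeks, ideally from the same animals. Get a quote including delivery, which could decide whether $400 is enough.
3. Divide each bottle aseptically and keep it at 4 °C, without freezing.
4. Try the first delivery on all three species with solvent alone, aiming for at least 70% engorgement and no more than about 10% mortality.
5. Run all three species side by side from the same spiked blood in every replicate, so lot changes can't look like species differences.

If shipping breaks the budget or one species refuses sheep blood, use cattle blood, defibrinated at collection. Wormer residues are the risk, so seek traceable untreated animals and run drug-free controls on every batch.

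I'd skip plasma alone. It can make ivermectin less lethal in one species (An. dirus) and more lethal in another (An. minimus), distorting your comparison even when feeding and controls look normal. Skip the albumin meal too, since it may change feeding and drug uptake differently in each species. Washed hospital red cells mixed with compatible plasma at about 45% are a free last resort, though their age adds variability. Check that mixture against fresh blood at a partly lethal dose in each species.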